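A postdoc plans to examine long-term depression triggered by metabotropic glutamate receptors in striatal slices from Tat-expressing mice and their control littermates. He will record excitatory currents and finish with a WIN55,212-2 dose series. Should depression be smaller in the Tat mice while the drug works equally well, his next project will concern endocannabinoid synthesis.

This depression arises when released endocannabinoids activate CB1, so either weak release or weak reception can shrink it. WIN55,212-2 may not separate them. In rat hippocampal cultures, one Tat form, at least, blunts 2-AG and THC inhibition of excitatory currents while sparing the whole WIN55,212-2 curve. Findings vary by laboratory, and slices remain an open question, so he should compare both genotypes himself, using THC and full 2-AG curves that include submaximal doses. I recommend starting the synthesis project only if those responses are normal too.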